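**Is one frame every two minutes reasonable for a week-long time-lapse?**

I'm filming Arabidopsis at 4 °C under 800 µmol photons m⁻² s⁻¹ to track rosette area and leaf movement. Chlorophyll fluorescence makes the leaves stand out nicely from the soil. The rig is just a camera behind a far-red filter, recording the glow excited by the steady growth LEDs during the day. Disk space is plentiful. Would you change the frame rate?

Two minutes is fine. The advice to measure chilled plants only hourly applies to systems that fire saturating pulses, which can inhibit plants when repeated frequently for days. Your camera simply collects light that the leaves already emit under their growth lamps, so extra frames do nothing to them.

Fix the exposure, gain and focus, include a scale, and segment the frames consistently. Track leaf tips for movement, and compare areas at the same hour each day, since leaf angle changes the projected area.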